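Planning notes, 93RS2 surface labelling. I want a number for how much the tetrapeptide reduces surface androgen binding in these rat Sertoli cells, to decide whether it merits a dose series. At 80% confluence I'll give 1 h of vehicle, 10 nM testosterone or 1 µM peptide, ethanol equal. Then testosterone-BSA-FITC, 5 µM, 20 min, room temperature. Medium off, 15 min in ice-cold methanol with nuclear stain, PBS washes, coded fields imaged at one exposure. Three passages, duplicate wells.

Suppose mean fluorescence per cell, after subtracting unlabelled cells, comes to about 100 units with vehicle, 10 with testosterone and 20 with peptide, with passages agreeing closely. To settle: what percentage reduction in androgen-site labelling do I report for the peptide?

The obvious reading is that the peptide removes 80 of 100 units, against 90 removed by testosterone, so it suppresses most androgen-site labelling.

Could the probe be sticking through its albumin or fluorescein instead? For that to undo the reading, much of the vehicle signal would have to be independent of the steroid. But free testosterone has neither group, and at 10 nM it has no plausible way to block general sticking of 5 µM conjugate. It still removes 90% of the signal. Carrier binding, dye binding and leftover probe fixed by the methanol must therefore fit within the remaining 10 units or so.

That bounds the calculation. If all 10 units are nonspecific, the reduction is (100 − 20)/(100 − 10), or 89%. If none are, it is 80%. The decision is the same at either end.

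The reading holds. I'll report about 89% reduction in testosterone-sensitive labelling (80% of total probe signal) at 1 µM peptide, and go ahead with the dose series.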